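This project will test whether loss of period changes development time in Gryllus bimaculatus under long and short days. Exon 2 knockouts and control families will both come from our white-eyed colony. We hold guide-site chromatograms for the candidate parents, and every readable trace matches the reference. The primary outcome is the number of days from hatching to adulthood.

The natural first move would be to label uninjected families wild type and fit genotype, day length and their interaction. Those labels are not yet justified. White-eyed stock can contain a large period deletion that takes out exon 2 and resembles a knockout. Two carriers would both give perfect traces, yet about a quarter of their offspring would lack an intact gene, diluting any knockout effect.

We will therefore establish genotypes before modeling.

1. Candidates without readable traces will be retested at exons 1, 2 and 3 and an unlinked locus. Repeated loss of only exons 2 and 3 will prompt deletion mapping and cDNA sequencing.
2. Every parent, whatever its trace, must show an exon 2 ratio near 1 against a single-copy autosomal reference by digital PCR. A ratio near 0.5 excludes it.
3. Cleared parents will breed in single pairs, with offspring dosage and rhythms checked.
4. Knockouts must have two copies and two edit-carrying parents.

Because the evidence concerns a single colony, we will validate the assay here. We will then fit the model with family as a random effect.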